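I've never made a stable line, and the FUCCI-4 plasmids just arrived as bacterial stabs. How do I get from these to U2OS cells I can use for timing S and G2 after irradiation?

I'd use lentivirus and allow six to eight weeks, plus one or two for cloning. FUCCI-4 usually comes as two plasmids carrying two reporters each. Check the maps for lentiviral backbones and selection markers, and arrange biosafety approval and training.

Streak the stabs promptly on the specified antibiotic and grow at 30 degrees to limit recombination. From single colonies, make glycerol stocks and endotoxin-free midipreps, then get whole-plasmid sequencing.

I'd remove H1-Maroon1 from the SLBP plasmid, since stable expression may slow U2OS growth and the other three reporters suffice for S and G2. Confirm that EcoRI excises only that reporter, then cut, gel-purify the backbone, religate, transform and sequence.

Package each construct separately in a 10 cm dish of HEK293T cells, using about 10 micrograms of reporter, 7.5 of psPAX2 and 2.5 of pMD2.G with 60 of PEI. Harvest at 48 and 72 hours and filter at 0.45 microns.

Infect mycoplasma-free U2OS at 30% confluence with dilutions of both viruses and 8 micrograms per milliliter polybrene. Keep uninfected and single-virus controls for gating. After a week, sort moderately bright cells positive for both Clover-geminin and mTurquoise2-SLBP, which come from different plasmids. Don't demand all three colors, since they cycle. Expand the pool and freeze early.

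Film for 48 to 72 hours at 15-minute intervals, checking growth against parental cells and S phase against EdU. S runs roughly from geminin appearance to the start of SLBP loss, and G2 from there to nuclear envelope breakdown, when geminin floods the cell. Include sham controls and start filming before irradiation, so you know each cell's phase at exposure.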